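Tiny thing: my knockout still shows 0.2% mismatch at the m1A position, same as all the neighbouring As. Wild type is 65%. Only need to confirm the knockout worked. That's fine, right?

Yes, that's fine. A fall from 65% to 0.2%, matching the neighbouring As, leaves only ordinary background error. The knockout has removed detectable m1A at that site, so you can go ahead.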